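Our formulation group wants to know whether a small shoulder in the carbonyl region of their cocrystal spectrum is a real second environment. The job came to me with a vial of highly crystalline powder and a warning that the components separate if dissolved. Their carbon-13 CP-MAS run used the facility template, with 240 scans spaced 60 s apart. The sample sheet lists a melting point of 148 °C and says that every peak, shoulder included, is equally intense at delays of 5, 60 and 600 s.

Weak peaks from a crystalline solid that I cannot recrystallize make me wonder about slow proton relaxation. When recovery takes many minutes, nearly all the instrument time goes on waiting, and milling the dry solid with copper(II) chloride can be worth the risk to its structure.

But that kind of solid would give much more signal at 600 s than at 5 s. Here the intensities match, so recovery is essentially complete within 5 s and T1 can be little more than a second. The minute between scans came from the template. There is no reason to add anything to this sample or to grind it.

I'll run a quick saturation recovery to fix the number, then use the ordinary delay of 1.3 times T1. Even at a 2 s delay, the same four hours would provide about 7,200 scans, which should improve signal-to-noise by a factor of four or five. Then I'll compare one-line and two-line fits of the carbonyl region and see whether the residuals justify a second environment.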